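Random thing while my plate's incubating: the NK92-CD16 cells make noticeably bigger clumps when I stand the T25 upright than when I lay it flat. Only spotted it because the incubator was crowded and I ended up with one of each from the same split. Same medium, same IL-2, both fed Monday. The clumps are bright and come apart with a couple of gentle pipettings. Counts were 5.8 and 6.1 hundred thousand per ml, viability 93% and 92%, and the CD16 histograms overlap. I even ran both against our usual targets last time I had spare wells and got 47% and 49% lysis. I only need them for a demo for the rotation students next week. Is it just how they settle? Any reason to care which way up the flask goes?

Yes, it's just how they settle. Standing the flask up gathers the same number of cells onto a much smaller floor, so they meet more often and form bigger clumps. Bright clumps that come apart easily are what healthy NK-92 cells look like, and your counts, viability, CD16 and killing are effectively identical.

Use whichever position fits the incubator, keep your usual volume and IL-2 schedule, and feed them a day or two before the demo. Break up the clumps gently before counting, as you already do. If you still have both flasks, they'd make a nice example for the students of how different two equally healthy cultures can look.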